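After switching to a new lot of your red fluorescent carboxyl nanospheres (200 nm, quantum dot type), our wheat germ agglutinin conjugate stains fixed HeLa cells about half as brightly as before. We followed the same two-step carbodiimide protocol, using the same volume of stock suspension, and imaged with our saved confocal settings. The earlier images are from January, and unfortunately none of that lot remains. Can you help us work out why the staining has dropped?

The likeliest cause is that the new lot couples differently, because equal stock volumes may not contain the same number of particles or carboxyl groups. Lower particle brightness and microscope drift since January are also possible, and you can check most of this without the old lot.

- Compare both certificates of analysis for percent solids, carboxyl content and any fluorescence data. You can request the old one using the lot number on your order records. If the solids differ, match particle mass. If the carboxyl content differs, try small couplings at half, one and two times your usual WGA ratio.

- Consider reagent age. EDC opened in January may have hydrolyzed, so use fresh EDC and NHS or sulfo-NHS, dissolved just before use, and fresh WGA if yours has been stored in solution.

- Check recovery and aggregation. Compare the fluorescence of your conjugate with unconjugated stock at the same nominal dilution. A large drop indicates wash losses or quenching, and fluorescent wash supernatants point to losses. If you see clumps by microscopy or DLS, bath sonicate briefly and couple at a lower particle concentration.

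- Test the confocal, since saved settings do not guarantee the same laser output. Ask for the facility's power records, or reimage a stable reference measured around January. An old stained slide may have faded.

I would start with the certificates and laser records, then make one fresh conjugate and stain at half, one and two times your usual concentration. Keep fixation the same as in January and stain before any permeabilization. Include dye-labeled WGA to check the cells, and a sample of conjugate preincubated with 0.2 to 0.5 M N-acetylglucosamine, which should substantially reduce specific staining.

If a higher concentration restores specific staining, you can simply work there. If it remains dim, send us both lot numbers and these results so we can investigate the lot's brightness and discuss replacement.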